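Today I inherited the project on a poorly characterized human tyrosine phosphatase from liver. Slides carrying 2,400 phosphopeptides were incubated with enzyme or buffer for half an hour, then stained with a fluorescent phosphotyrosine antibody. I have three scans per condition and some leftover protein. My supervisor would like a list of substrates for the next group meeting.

Normally I would call the most faded spots substrates, but enzyme bound to a peptide can block the antibody without removing phosphate, and would do so in every replicate. I need slides with an equal concentration of inactive mutant, and with enzyme plus 100 µM orthovanadate. Mutants can trap substrates and vanadate can prevent binding, so I will also stain for retained enzyme and see whether urea stripping restores signal. Then I will look for product from soluble peptides by HPLC. Until then, my list is headed "candidates".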